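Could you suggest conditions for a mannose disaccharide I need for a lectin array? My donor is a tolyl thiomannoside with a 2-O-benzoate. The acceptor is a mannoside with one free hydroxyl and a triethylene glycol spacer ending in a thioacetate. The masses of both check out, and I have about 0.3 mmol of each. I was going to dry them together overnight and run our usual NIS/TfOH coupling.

Dry them in separate flasks. That distant thioacetate probably reacts with sulfur-seeking promoters, so premixing can leave you with hardly any disaccharide, even if you switch to p-TolSCl/AgOTf. Activating the donor beforehand can bring the yield to around 70%.

Cool the donor with sieves in dry dichloromethane to −78 °C. Add AgOTf (3 equivalents), then p-TolSCl (1.0 equivalent, with no excess). Introduce the acceptor (0.9 equivalent) only after the donor has vanished by TLC, then warm to −20 °C over an hour. Precedent is limited, so confirm product mass and thioacetate survival on a pilot.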